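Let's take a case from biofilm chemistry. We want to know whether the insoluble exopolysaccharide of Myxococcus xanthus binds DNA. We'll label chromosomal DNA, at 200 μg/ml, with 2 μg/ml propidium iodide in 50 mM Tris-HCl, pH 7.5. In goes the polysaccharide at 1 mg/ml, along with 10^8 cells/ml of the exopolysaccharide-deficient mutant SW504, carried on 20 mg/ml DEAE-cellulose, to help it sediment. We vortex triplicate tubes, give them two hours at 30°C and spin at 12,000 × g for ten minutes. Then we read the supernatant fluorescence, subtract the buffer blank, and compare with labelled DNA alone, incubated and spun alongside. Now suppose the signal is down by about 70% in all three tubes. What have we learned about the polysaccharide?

I start with what the reading measures: fluorescence has left the supernatant in tubes that received three things the reference did not, namely polysaccharide, cells and DEAE-cellulose. I need to ask whether either of the last two could remove 70% alone.

Could the cells do it? They would need to take down about 140 μg of DNA per millilitre. At 10^8 cells, that is 1.4 picograms per cell, which is more than a cell's own dry mass and roughly a hundred genomes' worth. Their surfaces are negatively charged and they lack exopolysaccharide, so I expect only a small contribution. Dead cells could take up some propidium, but their DNA is tiny in amount beside what was added.

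The carrier is another matter. DEAE-cellulose is an anion exchanger used to capture nucleic acids. At pH 7.5 it is substantially positively charged, and 50 mM Tris is far below the salt concentration needed to elute DNA. Taking a rough capacity of 1 milliequivalent per gram, 20 mg/ml supplies up to about 20 mM binding groups, against about 0.6 mM DNA phosphate. Even allowing for incomplete protonation and sites that long DNA cannot reach, it could readily account for the whole loss. The intercalated dye would go into the pellet with the DNA, and the DNA-only reference would correct for none of this.

So I have learned essentially nothing about the polysaccharide. It may bind DNA, but I would expect a large drop without it, most likely from DNA binding to the DEAE-cellulose. I would omit the carrier, since insoluble polysaccharide should pellet at this speed, and compare labelled DNA with and without polysaccharide, keeping any cells identical in both. A tube containing cells and carrier without polysaccharide would confirm the artefact, and measuring supernatant DNA independently would distinguish DNA removal from dye loss or quenching.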